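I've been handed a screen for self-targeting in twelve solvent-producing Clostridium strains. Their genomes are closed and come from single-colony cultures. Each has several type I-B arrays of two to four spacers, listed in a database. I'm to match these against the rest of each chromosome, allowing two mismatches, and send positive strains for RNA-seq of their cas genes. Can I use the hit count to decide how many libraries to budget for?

Contaminating contigs could masquerade as self-targets, but closed genomes from pure cultures put that aside. The count does, however, rest on near-exact matching of pieces whose limits were guessed from three to five copies of a pattern. If the guess leaves some of the pattern on each piece, a strict comparison can reject even the piece's true source.

Here that would mean repeat bases on every spacer, probably because degenerate first and last repeats shortened the consensus. A target in a resident prophage wouldn't have them. With eight added bases, I'd see about six mismatches at a perfect target and score the strain as negative. The count would be too low, and I'd leave out the very strains we want to study.

So the budget has to wait until I've compared the spacers with each other and put any common end back in the repeat. I'll pool them by repeat family in a consistent orientation, keeping one copy of each so that inherited duplicates don't imitate conservation. For each version of the called repeat, I'll stack its spacers from the 5′ end and from the 3′ end. One conserved base won't count, but a run of nearly unvarying terminal columns will go to the neighbouring repeat, up to where the bases become mixed. Once the internal repeats agree, I'll screen with the corrected spacers and budget from those hits.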